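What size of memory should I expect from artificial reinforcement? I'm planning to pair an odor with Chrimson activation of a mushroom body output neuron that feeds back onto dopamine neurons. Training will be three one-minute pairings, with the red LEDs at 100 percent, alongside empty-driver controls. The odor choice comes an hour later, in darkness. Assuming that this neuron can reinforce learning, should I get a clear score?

Best answer: People will ask about light distracting the flies during the choice, but yours choose in the dark. I'd look instead at the jump from "can do it" to "will do it when driven flat out".

A circuit's largest behavioral response needn't come from its largest input. Some effects show up only near the bottom of the range, and others only near the top.

Both patterns occur when mushroom body outputs are activated during learning. Examples are few and the cause is unsettled, so I can't tell you which your neuron would follow. You could get a clear score, or a beautifully precise zero from a neuron that reinforces well in dimmer light. Since activation effects on preference can reverse with brightness, I wouldn't promise the sign either.

Treat a zero at 100 percent as unresolved until you have tried less. Train separate flies at 1, 5, 20 and 100 percent, changing nothing else, with empty-driver controls for each. Note the actual irradiance, because percentages don't transfer between chambers. Plot experimental minus control scores with confidence intervals, and test the genotype-by-dose interaction, since significance at just one dose doesn't prove that doses differ. Then confirm whichever dose works in a new batch.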